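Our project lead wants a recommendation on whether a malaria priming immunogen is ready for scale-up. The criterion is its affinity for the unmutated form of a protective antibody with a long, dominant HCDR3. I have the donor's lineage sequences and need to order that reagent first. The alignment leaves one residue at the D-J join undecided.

Most people would first build a lineage tree, but that recovers one donor's ancestor, and scale-up should depend on precursors that many people carry. I will query deep repertoires from several malaria-naive donors with the reverted D-J pattern, keeping its spacing and letting the undecided position match anything. After counting clonotypes once per donor, I will use the commonest residue, even if it binds worse and matches neither the mature antibody nor the D gene. This rule has little validation, so my recommendation also needs consistency across donors and binding to diverse natural junctions.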